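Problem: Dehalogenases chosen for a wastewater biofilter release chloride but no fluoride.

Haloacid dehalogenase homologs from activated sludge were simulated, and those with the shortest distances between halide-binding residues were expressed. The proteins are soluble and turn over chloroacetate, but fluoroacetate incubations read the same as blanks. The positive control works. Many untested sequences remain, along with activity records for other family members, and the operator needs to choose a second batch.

Rerank the remaining homologs with a classifier trained on whole sequences and measured defluorination. Include candidates previously rejected for wide pockets. Simulated compactness is an unreliable guide to this activity, which depends partly on residues beyond the active site, notably in the C-terminal tail. Clade membership is also insufficient.

1. Add the failed batch to your records as negatives, since chloroacetate turnover shows that those proteins work. If positives are scarce, first assay representatives from different sequence clusters.
2. Make a structure-aware alignment with both termini intact. Discard constant columns and one-hot encode the others.
3. Fit a random forest of 1,000 trees, choosing its settings by cross-validation.
4. Test it on withheld clusters alongside a nearest-homolog predictor. If neither is useful, choose the batch for diversity.
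5. Otherwise, favor dissimilar candidates scoring above about 0.8, and include a few lower scorers to check that lightly tested cutoff.

Confirm new hits using purified enzyme and ion chromatography. Before building the filter, test the actual wastewater contaminant, because fluoroacetate activity may not extend to more heavily fluorinated compounds.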